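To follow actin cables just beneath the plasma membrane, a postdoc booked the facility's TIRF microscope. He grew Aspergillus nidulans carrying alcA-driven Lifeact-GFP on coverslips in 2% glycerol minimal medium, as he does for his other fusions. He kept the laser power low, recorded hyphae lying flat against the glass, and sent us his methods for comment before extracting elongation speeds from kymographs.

Our review asked him to repeat the recordings, using 2% threonine with 0.01% glucose as the carbon source during both growth and imaging. Gentle illumination cannot undo stabilization by Lifeact, which is abundant enough on glycerol to reduce cable speed around sixfold. Threonine induction restrained by trace glucose makes less of the probe, so cables stay detectable and regain most of their movement. Since the recipe is not widely verified, he should look for speeds near 0.5 µm/s and raise the glucose slightly if they sit near 0.1 µm/s.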